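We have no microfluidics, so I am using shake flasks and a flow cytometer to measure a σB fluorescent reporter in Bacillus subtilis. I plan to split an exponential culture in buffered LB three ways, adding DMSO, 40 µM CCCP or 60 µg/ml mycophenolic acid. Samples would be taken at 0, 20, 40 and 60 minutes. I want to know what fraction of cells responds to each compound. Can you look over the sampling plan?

Your series is a reasonable start for CCCP, but it would make most mycophenolic acid responders look negative. In a mother machine, CCCP gives a transient signal with a half-rise near 20 minutes. Mycophenolic acid gives a lasting one with a half-rise near 190 minutes. It acts slowly in bulk culture too, although you must establish the exact timing in your flasks.

Run a pilot first. Sample CCCP every 10 minutes until you have passed its peak, and sample mycophenolic acid every half hour for at least 10 hours. Keep cultures exponential by diluting into warm medium with the same additions, because entry into stationary phase also activates σB.

At each time, calculate (mean fluorescence − starting mean)/(highest mean − starting mean). For mycophenolic acid, choose several consecutive samples where this stays above 0.9 without climbing. Six to eight hours is a planning estimate only. Count responders in those samples against a gate set on time-matched DMSO cells, and count CCCP responders at their own peak. A ΔrsbP culture will test whether the signal uses the energy-stress pathway.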